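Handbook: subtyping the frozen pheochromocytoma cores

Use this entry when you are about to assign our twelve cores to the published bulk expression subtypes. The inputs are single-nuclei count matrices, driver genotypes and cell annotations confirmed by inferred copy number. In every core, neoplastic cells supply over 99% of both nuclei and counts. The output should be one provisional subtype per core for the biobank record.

Normal nuclei can displace a summed profile from its bulk counterpart when they contribute appreciable counts, though labs report differing results. These cores have almost no such counts. Removing normal nuclei would leave essentially the same profile, so the ordinary sum is enough.

1. Sum counts over all nuclei in each core, because the reference has one profile per sample.
2. Quantile-normalize to the reference's target distribution, so that the values are comparable.
3. For each gene, take expression minus the reference coefficient for the core's genotype, average this across cores, and subtract that offset. This corrects platform effects while allowing for our mix of drivers.
4. Keep the reference's variable genes, since the map was built on them. Fill any missing gene with its mean in the 15 closest bulk samples by cosine distance.
5. Mean-center and project with uwot's umap_transform, which keeps the reference map fixed.
6. Enter the subtype of the neighboring bulk samples in the biobank record as the core's provisional call.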